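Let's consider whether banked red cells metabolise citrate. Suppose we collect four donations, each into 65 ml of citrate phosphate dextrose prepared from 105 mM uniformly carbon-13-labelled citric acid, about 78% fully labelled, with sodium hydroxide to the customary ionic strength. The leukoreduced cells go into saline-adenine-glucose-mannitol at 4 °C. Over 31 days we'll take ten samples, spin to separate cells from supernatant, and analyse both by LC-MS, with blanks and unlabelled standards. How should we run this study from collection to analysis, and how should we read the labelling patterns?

My first question is what the sodium hydroxide does besides setting ionic strength. It converts citric acid into the usual sodium citrate buffer. Ordinary CPD contains about 105 mM total citrate, so roughly 270 mM hydroxide recreates it. With pH near 5.6 and normal osmolality, the cells should notice no difference.

The label also brings incompletely labelled molecules. If 78% is M+6, roughly 20% will be M+5 from the outset, so M+5 citrate alone cannot demonstrate reductive carboxylation. Measuring the stock handles that.

Spinning leaves medium trapped between cells. Since the additive contains no citrate, my tracer is residual anticoagulated plasma, probably giving low millimolar concentrations. That is ample, but enough to mimic uptake in an unwashed pellet, so downstream products are the better evidence.

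I would go ahead, collecting about 450 ml into each sterile bag, leukoreducing and processing normally, and recording residual plasma. I would sample aseptically from day zero through day 31, tracking pH and haemolysis, with labelled cell-free medium alongside. I would spin cold, rinse pellets quickly, extract both fractions in cold solvent, and separate citrate from isocitrate chromatographically. After correcting for natural abundance and tracer purity, I would read rising M+5 2-oxoglutarate and glutamate as the cytosolic aconitase and isocitrate dehydrogenase route, and M+4 malate or aspartate as consistent with citrate cleavage. M+3 lactate would suggest onward conversion, heavily diluted by glucose. Products accumulating beyond the cell-free control would show citrate metabolism, though not a Krebs cycle, since mature red cells lack mitochondria.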